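In Polη-deficient human fibroblasts expressing Polη ectopically, a point mutant of its ubiquitin-binding zinc finger (UBZ) can rescue UV survival much worse than a nuclear-targeted truncation lacking the whole domain. Comparing only wild type and point mutant then misses substantial UBZ-independent rescue.

Lacking a working UBZ is not by itself enough to cause the severe defect. Point mutants can accumulate poorly on chromatin while the truncation still gets there, possibly because the mutation has a side effect. Alternatively, full-length Polη may really need ubiquitin binding, which the truncation bypasses by losing an inhibitory region or reaching higher nuclear levels.

Alongside the point mutant, test residues 1–511 with an artificial C-terminal nuclear localization signal. This reveals rescue without the UBZ but does not isolate the domain's contribution. The truncation fails to form foci with PCNA, promotes PCNA ubiquitination less well and also loses the PCNA-binding motif PIP2, so include a full-length PIP2 mutant.

Test redundancy by combining alanine substitutions in PIP1, PIP2 and PIP3, since full-length single and double mutants can rescue normally while the triple mutant is impaired. The truncation with PIP1 and PIP3 mutated does worse still, so the deleted region contributes something beyond PIP2, though not necessarily through the UBZ.

Measure chromatin association by fractionation, because PIP2 mutants lack foci yet reach chromatin. One workable recipe is to harvest 3 hours after 15 J/m² UVC, extract with 0.5% NP-40 and 150 mM KCl, digest the pellet with 2.5 U micrococcal nuclease for 10 minutes at room temperature, and immunoblot the released material.

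The pattern holds in immortalized XP2SASV3 cells, with viability measured after 4 days in 1 mM caffeine. It shouldn't be assumed at native expression levels or for other substitutions. In any protein, however, a point mutation can disturb more than its intended interaction, and a deletion has its own confounds. By default, check abundance and localization, and disable the domain a second way, matching expression and localization signals.

A point mutant alone is appropriate when that variant is itself the question, or in purified assays with matched amounts and other activities intact. One that rescues fully also suffices to show that the mutated residues are dispensable in that assay. Otherwise, decide from both designs. If both fail and the deletion retains core activity, conclude that the domain is probably needed. If only the deletion rescues, report the requirement as construct-dependent, and try a domain-only deletion or another substitution before calling the binding essential or dispensable.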